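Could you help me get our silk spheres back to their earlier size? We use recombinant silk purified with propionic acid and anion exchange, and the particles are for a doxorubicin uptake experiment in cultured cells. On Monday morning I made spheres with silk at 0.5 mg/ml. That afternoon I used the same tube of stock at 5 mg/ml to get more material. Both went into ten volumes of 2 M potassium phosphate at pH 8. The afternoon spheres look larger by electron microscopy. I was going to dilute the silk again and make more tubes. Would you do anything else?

Your plan is the right one. Higher silk concentration normally gives larger spheres, and you raised it tenfold.

I would look into purification if the large and small particles had come from different routes. Acid-extracted silk that has skipped guanidine can form larger, more porous, more negative spheres than heat/guanidine silk, and redissolving it in guanidine thiocyanate can remove the differences in size and appearance. Both of your preparations came from one tube on one day, so a route difference cannot explain them. Your stock already makes the size you want and needs no reprocessing.

1. Dilute the stock to 0.5 mg/ml in the buffer you used that morning.
2. Add one volume to ten volumes of your phosphate solution, keeping the original mixing and incubation conditions.
3. Prepare about ten times as many tubes to match the afternoon's protein input.
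4. Wash and pool the spheres, then check their diameters against the morning images.

Once the size matches, load the pooled spheres and quantify the doxorubicin as you normally would.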